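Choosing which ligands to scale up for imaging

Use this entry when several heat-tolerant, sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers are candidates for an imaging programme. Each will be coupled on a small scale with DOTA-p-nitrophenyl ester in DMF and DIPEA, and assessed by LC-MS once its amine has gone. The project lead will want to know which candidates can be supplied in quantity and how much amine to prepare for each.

1. Do not rank candidates by their first crude product peaks. Conjugate can be present with one to three extra p-nitrophenyl groups, making a viable candidate look unworkable.

2. Examine each dataset at amine + 386.18 + 121.02n. This distinguishes product (n = 0) from the adducts (n = 1–3) and from unrelated impurities.

3. Give every adduct-containing reaction 3 hours of stirring at 70 °C before removing solvent or adding acid. The adducts clear under these conditions, likely by reverting to product. This is a serviceable workup, though a gain over immediate HPLC is unproven.

4. Analyse again, looking for increased product alongside diminished adducts. Do not simply add adduct areas to the product area, since some may end up as other compounds.

5. Purify each reaction by C18 HPLC and determine the isolated yield. Roughly one-third to three-quarters is normal, so an early budget should allow about three moles of amine per mole of conjugate.

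6. Choose the candidates on those isolated yields, and divide the required moles of conjugate by each fractional yield to set the amount of amine to prepare.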